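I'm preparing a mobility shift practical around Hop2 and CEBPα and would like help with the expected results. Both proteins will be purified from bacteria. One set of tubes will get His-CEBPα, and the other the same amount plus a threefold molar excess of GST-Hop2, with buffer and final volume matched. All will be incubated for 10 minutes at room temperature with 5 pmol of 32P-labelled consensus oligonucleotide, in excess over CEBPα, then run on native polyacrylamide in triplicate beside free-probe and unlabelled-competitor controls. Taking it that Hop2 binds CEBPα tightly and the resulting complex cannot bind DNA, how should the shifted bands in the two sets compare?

CEBPα alone should give a strong shifted band, and adding GST-Hop2 should make it much fainter. With probe in excess, band intensity tracks the CEBPα still able to bind DNA.

Could the GST tag or the extra protein cause that loss instead? Either would have to sequester CEBPα or most of the probe. GST has no appreciable affinity for either, and a threefold excess is very little protein, given that these reactions routinely tolerate far more BSA as carrier. Buffer and volume are also matched.

The expectation holds: all three Hop2 replicates should show a weak or absent band at the same position, with more free probe and no supershift.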